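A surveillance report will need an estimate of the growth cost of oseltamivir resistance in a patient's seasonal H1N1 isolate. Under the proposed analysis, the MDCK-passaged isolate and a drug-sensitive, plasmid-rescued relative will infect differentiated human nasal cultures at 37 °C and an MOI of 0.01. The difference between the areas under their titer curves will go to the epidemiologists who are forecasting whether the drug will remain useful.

The estimate will be anchored at MOI 0.001, because a passaged isolate can match a rescued virus there while appearing impaired at 0.01 and 0.1. Such a gap would give the forecasters a misleading cost.

We will run all three doses, with three inserts per virus and dose, and overlay each virus's curves to detect flattening. Before assigning any gap found only at higher doses to strain or stock, we will test an independently prepared, sequence-matched isolate stock alongside ours at 0.001 and the affected dose. Until then, that gap stays out of the forecast.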